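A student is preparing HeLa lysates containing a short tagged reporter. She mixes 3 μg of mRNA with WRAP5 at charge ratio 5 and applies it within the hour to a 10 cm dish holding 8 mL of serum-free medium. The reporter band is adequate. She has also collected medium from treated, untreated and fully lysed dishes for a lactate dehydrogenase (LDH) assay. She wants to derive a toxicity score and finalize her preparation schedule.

Damaged cells release LDH on top of the background found in untreated cultures. Call that background B and the fully lysed reading M. If treatment releases a fraction f of the remaining enzyme, the reading is T = B + f × (M − B). Rearranging gives percent toxicity as 100 × (T − B) ÷ (M − B), provided cell numbers and volumes match and the assay is linear.

The schedule follows from peptide exposure. Nanomoles of peptide equal 3 × micrograms of mRNA × charge ratio ÷ charges per peptide. WRAP5 has five charges, so she uses 9 nmol. Fresh particles damage HeLa membranes at around 3 μM total peptide, equivalent to 2 μg of mRNA in 2 mL. When such a dose is necessary, a month of storage at 4 °C after mixing can reduce the injury.

Her 9 nmol is spread through 8 mL, however, giving about 1.1 μM. That is below the 1.5 μM these cells tolerate from fresh particles, so she has no reason to age them. She should continue mixing on the day and report the ordinary score.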